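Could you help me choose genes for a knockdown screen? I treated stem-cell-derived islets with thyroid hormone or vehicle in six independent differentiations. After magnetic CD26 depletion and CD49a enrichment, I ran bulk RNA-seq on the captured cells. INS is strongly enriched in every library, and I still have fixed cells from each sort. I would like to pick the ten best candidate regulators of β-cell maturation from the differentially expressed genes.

Your libraries come from CD49a capture, which can retain δ cells along with β cells. If treatment changes the δ share, δ genes will appear regulated and take up places in your screen. High INS does not exclude this. Carryover is not seen consistently across labs, so measure yours before ranking.

1. Spread the fixed cells thinly and label insulin, somatostatin and nuclei. Using glucagon or SLC18A1 as the second marker would leave δ cells unnamed.
2. Count several hundred cells per sample. Insulin-only cells over all nuclei gives β purity, and somatostatin-only cells over all nuclei gives the δ fraction. Tally double-positive and double-negative cells separately.
3. Compare δ fractions between treated and vehicle samples. If replication supports it, fit expression against differentiation, δ fraction and treatment. When the fraction tracks treatment closely, the model cannot reliably separate them.
4. Flag hits that follow the δ fraction, especially SST and HHEX.
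5. Co-stain each finalist's product with insulin and with somatostatin. Favor treatment-responsive candidates with clear β signal and negligible δ signal.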